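Skimming a chromatogram, I would have said that adding the enzyme HMGR makes Nicotiana leaves produce more taxadiene. In fact it raises a native compound with nearly the same retention time and the same main ions. Leaves given HMGR without taxadiene synthase expose the impostor. So the machinery feeding a reaction can itself supply a signal that passes for product.

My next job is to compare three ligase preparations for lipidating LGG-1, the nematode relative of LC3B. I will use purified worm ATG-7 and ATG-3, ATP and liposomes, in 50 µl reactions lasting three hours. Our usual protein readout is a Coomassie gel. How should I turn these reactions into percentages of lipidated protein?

If I simply measure the faster band, I too will be trusting one coordinate while an upstream enzyme is busy. ATG-7 corresponds to HMGR, ATG-3 to the synthase, and the band to the merged peak. Any overlap would flatter a useless ligase preparation. I have one advantage over the plant chemists, in that my real product is anchored to something I can sediment.

ATG7 and ATP are known to give soluble AMPylated LC3B that can co-migrate with LC3B-II. For LGG-1 I only suspect it. I'll omit ATG-3 from one tube, where a soluble fast band should reveal the problem; omitting ATP would remove both species. I'll spin at 180,000 × g for 30 minutes before adding detergent, load equal proportions of pellet and supernatant, and divide the fast pellet band by all LGG-1 in both.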